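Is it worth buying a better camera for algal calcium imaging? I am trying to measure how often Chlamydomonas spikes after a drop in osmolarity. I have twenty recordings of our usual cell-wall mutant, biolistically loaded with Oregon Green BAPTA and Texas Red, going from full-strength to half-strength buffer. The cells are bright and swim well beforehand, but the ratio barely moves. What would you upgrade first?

I would change the strain first. Wall mutants can spike readily with salt yet show nothing on dilution, whereas half or more of walled wild-type cells should respond to a strong downshock. Half-strength buffer is too gentle, so switch quickly to deionized water with 50 µM CaCl₂. Expect peaks of only around 6%, and count anything exceeding 1.03 times the baseline ratio for two or more frames running. The wall's role is unproven, so run both strains together. If your mutant remains flat, give it 120 mM NaCl to check that the dye reports calcium.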